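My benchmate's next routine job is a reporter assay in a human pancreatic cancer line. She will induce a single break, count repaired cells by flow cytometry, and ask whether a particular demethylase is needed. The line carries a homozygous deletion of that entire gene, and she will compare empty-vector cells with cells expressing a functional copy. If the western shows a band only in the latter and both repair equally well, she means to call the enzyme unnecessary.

**Review.** Her reasoning is sound. The objection to such negatives arises with knockdowns, where human cancer cells can lose most of a protein by western yet keep substantial ChIP signal at an induced break. Her empty-vector cells lack the gene altogether. However well any cell takes up the vector, it has no demethylase to recruit, so the repair she counts happens without it.

She should proceed with the flow assay and report equal repair as showing that this line does not need the enzyme for reporter repair, within the assay's sensitivity.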